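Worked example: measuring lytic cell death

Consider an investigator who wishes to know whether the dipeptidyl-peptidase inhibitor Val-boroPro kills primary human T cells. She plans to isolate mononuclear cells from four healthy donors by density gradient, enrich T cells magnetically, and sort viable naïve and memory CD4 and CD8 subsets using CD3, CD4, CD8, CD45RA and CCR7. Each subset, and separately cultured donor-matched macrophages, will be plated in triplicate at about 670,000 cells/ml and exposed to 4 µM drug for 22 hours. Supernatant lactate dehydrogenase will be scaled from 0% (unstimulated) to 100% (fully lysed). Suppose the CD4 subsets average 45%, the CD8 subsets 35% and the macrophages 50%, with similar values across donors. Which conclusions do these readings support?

Since LDH doesn't identify the cell that released it, it is fair to ask whether stray monocytes could supply the signal. They can respond to this drug and contain more LDH per cell than resting lymphocytes. But they would need to hold at least 35–45% of the releasable enzyme in the well, even if every one died. Magnetic enrichment followed by multicolour sorting typically leaves roughly 1–2% contaminants, only some of them myeloid. Even allowing five times as much LDH per cell, that gives at most roughly 5–10%, and probably much less. Your macrophage cultures themselves reach only 50%, which makes the explanation harder still.

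A few contaminants might instead release something that kills the T cells. That isn't strictly excluded, but it would require very rare cells to lyse a large share of resting lymphocytes within 22 hours, consistently across separately sorted subsets and four donors. Inflammasome products such as IL-1β and IL-18 don't ordinarily do that. There is also a straightforward direct route, since inhibiting DPP8 and DPP9 activates the CARD8 inflammasome, which human T cells express.

You can therefore conclude that Val-boroPro causes substantial lytic death in primary human CD4 and CD8 T cells, most likely by acting on them directly, as well as in macrophages. The values represent about 45%, 35% and 50% of the releasable LDH above baseline, so they approximate the fractions killed. The averages alone don't establish a ranking of sensitivity or a difference between naïve and memory cells. LDH also doesn't identify the death pathway, so to call it pyroptosis you would want gasdermin D cleavage and protection by caspase-1 inhibition or CARD8 knockout.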